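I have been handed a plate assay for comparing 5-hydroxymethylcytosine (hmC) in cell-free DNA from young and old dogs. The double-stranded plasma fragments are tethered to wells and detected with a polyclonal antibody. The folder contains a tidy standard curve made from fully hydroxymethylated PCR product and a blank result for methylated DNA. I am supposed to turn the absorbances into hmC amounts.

My standard presents hmC opposite hmC, but plasma DNA can also pair it with methylcytosine (mC) or C. The antibody could almost miss hmC/C, and adding more might not help. That methylated blank cannot reassure me, because mC can aid recognition without being bound alone.

Only one polyclonal is known to me to behave this way, so I will titrate ours against matched hmC/C, hmC/mC, hmC/hmC and mC/mC duplexes in gel shifts, calculating shifted/(shifted + free). If the first two differ, I will rebuild the assay around fully denatured samples and standards.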